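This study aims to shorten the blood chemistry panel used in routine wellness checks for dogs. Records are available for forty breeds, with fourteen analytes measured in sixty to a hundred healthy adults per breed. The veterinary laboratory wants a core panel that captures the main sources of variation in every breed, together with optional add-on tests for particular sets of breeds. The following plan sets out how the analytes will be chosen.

**Rationale.** The core panel depends on identifying components that all breeds share. We will identify them by the fit lost when their loadings are constrained to be equal. We will not screen per-breed PCAs at a congruence of .95, because sampling noise and rotational mixing often keep identical components below that level, even under the most favorable rotation. Such screening could strip useful tests from the core.

**Model.** Analytes will be converted to z-scores within breed. Breed i, with nᵢ dogs in cluster k, will be represented as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. Of Q components, s will have cluster loadings Bₖ and the remainder will have common loadings C. Scores will be uncorrelated and of unit variance within breeds. Physiology will guide Q, and the runner-up will also be fitted because scree selection is unreliable. A scree test of fully specific models will determine how many clusters to use.

**Estimation.** Starting values will come from the combined records for C and from cluster residuals for Bₖ. Two updates will alternate until convergence. First, Fᵢ = √nᵢ·UVᵀ, where UDVᵀ is the singular value decomposition of Xᵢ[C, Bₖ]. Second, regression of all records on common scores gives C, and regression of each cluster's records on specific scores gives Bₖ. Breeds will be reallocated by best fit, with refitting, until allocations stabilize. We will retain the best of 26 starting partitions, 25 random and one from the fully specific model.

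**Decision.** For s = 0,…,Q we will tabulate R(s) = 1 − SSresidual/SStotal and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], assessing the endpoints graphically. If Q is under four, we will use the smallest interpretable s after which improvement is slight. Following separate rotations, analytes loading strongly on C will form the core, and those loading on Bₖ will be candidate add-ons.

**Checks.** We will compare panels across starts and adjacent models, since similar specific components may be labeled common. Add-ons may also be informative outside their cluster. The model cannot capture correlation between common and specific scores. Its behavior when nothing is shared is untested, so we will simulate that case before recommending a panel.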